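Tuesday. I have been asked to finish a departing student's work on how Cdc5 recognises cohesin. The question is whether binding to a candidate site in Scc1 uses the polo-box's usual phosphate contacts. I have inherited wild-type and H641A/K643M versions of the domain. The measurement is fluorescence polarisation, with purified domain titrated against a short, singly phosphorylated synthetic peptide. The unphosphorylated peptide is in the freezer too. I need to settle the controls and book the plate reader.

Is H641A/K643M enough as my mutant control? It would worry me if I were measuring recruitment in cells. There, this pincer mutant keeps half or more of its ChIP signal at cohesin, and it takes a cleft allele such as W517F/V518A/L530A to remove docking. The intact cleft and multiple sites on the partner might explain that, though the idea is untested.

But I have purified domain and a peptide with one phosphate. This is the setting in which pincer substitutions cripple binding, and those phosphate contacts are exactly what I have been asked about. The existing pair of proteins is the right comparison, so I have no cloning to do.

I will check protein quality and concentration, hold the labelled peptide at a low fixed concentration, and titrate both domains over the same range. I will run the unphosphorylated peptide alongside and include peptide-only wells. If wild-type binding weakens sharply on removing either the phosphate or the pincer, I will report conventional phosphate recognition for this peptide. I am booking the reader for tomorrow.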